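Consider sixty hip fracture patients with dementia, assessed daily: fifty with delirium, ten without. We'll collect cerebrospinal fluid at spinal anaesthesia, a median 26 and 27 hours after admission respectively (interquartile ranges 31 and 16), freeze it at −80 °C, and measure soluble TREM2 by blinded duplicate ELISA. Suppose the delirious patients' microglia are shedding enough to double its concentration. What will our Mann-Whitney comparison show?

The Mann-Whitney test asks how often a patient with delirium has a higher value than one without, so we need to compare a doubling with the spread between patients. As a rough assumption, soluble TREM2 has a standard deviation of about 0.5 on the natural-log scale, and duplicate ELISA error adds little to that. A doubling is a shift of 0.69, or about 1.4 standard deviations. The groups would overlap, but the delirious patient would have the higher value in roughly 80–85% of our 500 possible pairings.

We might wonder whether the variable wait for surgery could hide this, since soluble TREM2 may change after a fracture. For timing to cancel the difference, one group would need to be sampled systematically earlier or later, and our median waits are 26 and 27 hours. The wider range of waits in the delirium group could add scatter, but to bury a doubling, the concentration would have to swing severalfold over a day or so. That is implausible for this marker, and a drift of some tens of percent would barely alter the ranks.

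Having only ten patients without delirium limits our precision, but it is enough for an effect this large. With groups of fifty and ten, significance at the two-sided 5% level requires the delirious patient to rank higher in about 70% of pairings, and we expect comfortably more. Our power is roughly 90% or better on these assumptions, although the estimated ratio will have a fairly wide interval.

We should therefore find significantly higher soluble TREM2 in the patients with delirium, with a median about twice that of the others and a p value probably below 0.01.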